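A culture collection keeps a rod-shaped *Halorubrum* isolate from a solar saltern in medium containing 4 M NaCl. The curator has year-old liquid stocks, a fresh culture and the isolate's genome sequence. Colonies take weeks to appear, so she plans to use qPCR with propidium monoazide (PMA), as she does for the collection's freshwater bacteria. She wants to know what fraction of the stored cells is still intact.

**Question 1. What must she change from her freshwater routine, and why?**

She needs both spheroplasting and a long amplicon. Concentrated salt weakens PMA, and the S-layer apparently limits entry, making dead cells look alive. Dilution alone risks lysis, whereas sucrose supports cells at lower salt while EDTA disaggregates the layer. For *Halobacterium*, expect the combination to delay dead-cell amplification by 10 cycles or more, falling to roughly six without EDTA or three with a short target.

**Question 2. What does she do at the bench?**

1. Prepare live controls and controls killed at 70°C for 10 minutes.
2. Pellet each sample and gently resuspend in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Go no lower in salt.
3. Add 5 µl of 0.5 M EDTA in that buffer. After 10 minutes, check that live rods have rounded, adding more EDTA if necessary.
4. Divide into two 0.25 ml portions and give one 50 µM PMA. Keep both dark for 10 minutes, shaking occasionally.
5. Illuminate both for 40 minutes in a 24-well plate, 0.5 cm from 470 nm LEDs in a foil-lined box, shaking gently on ice. Adjust exposure using the controls.
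6. Vortex 5 µl in 45 µl water for one minute. Use 1 µl per 10 µl qPCR, amplifying about 580 bp.
7. Calculate ΔCt as dyed minus undyed Ct. Assuming efficient amplification, the intact fraction is about 2^−(ΔCt − live ΔCt).

**Question 3. When can she trust the answer?**

The recipe rests on one *Halobacterium* strain, so her isolate needs revalidation. Live controls should shift almost nothing and killed controls at least 10 cycles. She should calibrate with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells. Aged survivors may be damaged by spheroplasting, so she should compare live/dead microscopy and plating on aliquots taken beforehand. Dead cells with intact membranes will still count as living.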